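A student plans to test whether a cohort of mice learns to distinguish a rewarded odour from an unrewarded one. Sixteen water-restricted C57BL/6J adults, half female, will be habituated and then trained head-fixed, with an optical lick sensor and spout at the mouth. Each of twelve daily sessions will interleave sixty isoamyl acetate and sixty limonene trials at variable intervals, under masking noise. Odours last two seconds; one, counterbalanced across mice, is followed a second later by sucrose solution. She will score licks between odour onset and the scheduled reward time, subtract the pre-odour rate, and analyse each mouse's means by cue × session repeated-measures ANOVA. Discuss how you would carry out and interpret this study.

Motivation has to last through each session, so I would start with the fluid budget. Sixty rewards at a typical volume of roughly 4 to 8 microlitres total about 0.25 to 0.5 mL, below a usual restricted allowance of around 1 mL a day. Early satiety is therefore unlikely, and interleaving means that any late decline affects both cues. Twelve sessions provide 720 trials per odour, which should be ample for a simple discrimination.

The scoring window lasts three seconds. Odour delivery and recognition take roughly a few hundred milliseconds, and mice lick at about seven per second, leaving room for a substantial difference between cues. Because scoring ends at the scheduled reward time, drinking or detecting the delivered sucrose cannot account for that difference. With ordinary airflow and intervals of many seconds, odours should clear and drinking bouts should end before the next baseline. Any remaining carryover should affect both cues similarly in an unpredictable sequence.

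Isoamyl acetate and limonene differ in volatility and may differ in attractiveness, but counterbalancing separates odour identity from reward. Masking noise reduces the risk of mice using valve sounds, and variable intervals make timing a poor guide. A general increase in licking would raise responses to both odours, so it would not mimic discrimination. The optical sensor should comfortably resolve licks at these rates.

I would run the study as planned. A cue × session interaction in which anticipatory licking increasingly favours the rewarded odour would indicate that the cohort learned the discrimination. Very fast learning could instead appear as a strong cue effect from the first session, with little interaction. I am fairly confident that the risk of mistaking another behaviour for learning is low.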